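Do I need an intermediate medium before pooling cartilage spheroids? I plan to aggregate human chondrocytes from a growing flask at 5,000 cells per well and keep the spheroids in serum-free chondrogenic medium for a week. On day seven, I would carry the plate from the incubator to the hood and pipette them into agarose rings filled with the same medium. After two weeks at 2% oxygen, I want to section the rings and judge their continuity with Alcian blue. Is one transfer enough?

Your spheroids will go from a live serum-free culture into the medium they already grow in, and that makes one transfer enough.

Intermediate media matter when cartilage spheroids come out of frozen storage. Dropping those straight into serum-free medium kills their outer cells, even while overall viability stays fairly high, and the fused tissue keeps seams that are poor in glycosaminoglycan. The seams are most likely layers of dead cells caught between neighbours. For thawed material, the remedy is a warm, DMSO-free wash in 90% serum, followed by five minutes each in 50% and 10% serum before the serum-free medium.

What kills the thawed cells might be an abrupt drop in surrounding protein or lingering DMSO, but your spheroids will meet neither. Dead cells should be rare, and a serum series would only add handling.

Keep the 2% oxygen, since 20% gives pale joints even in fresh tissue. Warm the medium to 37 °C and pipette the spheroids directly into the rings as planned.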